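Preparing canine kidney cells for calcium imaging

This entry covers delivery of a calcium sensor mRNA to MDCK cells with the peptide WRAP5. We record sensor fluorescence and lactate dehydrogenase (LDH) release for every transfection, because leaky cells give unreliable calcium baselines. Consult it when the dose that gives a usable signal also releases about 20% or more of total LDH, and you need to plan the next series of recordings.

Most people would first remake the particles and use them straight away. That is unlikely to help, because fresh particles are not necessarily the gentlest. A month of cold storage after mixing can greatly reduce membrane damage while leaving good expression. The evidence is limited to WRAP5 with a short reporter in HeLa cells, so verify it for our cells and longer transcript, and do not apply it to lipid reagents.

1. Confirm that a lower dose, such as 1 μg per 2 mL well, is inadequate. If it suffices, you avoid the wait.
2. Work out nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so 10 μg at ratio 5 takes 30 nmol.
3. Prepare equal volumes of the components in 5% glucose and pipette the mRNA into the peptide. Allow 30 minutes for assembly, then sonicate for five minutes.
4. Date the tube and store the mixture at 4 °C for about a month. This is the step that matters most, and shorter periods are unproven. Harmful free peptide may slowly bind to the particles or the tube, though this remains conjecture.
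5. Retain unmixed peptide and frozen mRNA, so that a fresh control can be made from the same materials.
6. Inspect the batch by dynamic light scattering, since size changes during storage. Expect 50–90 nm and polydispersity of roughly 0.4 or below. Sonicate heterogeneous samples for five minutes.
7. Dose neighbouring wells with aged and fresh particles. Omit serum for four hours, because it almost eliminates expression when present during uptake, then add it to 10%.
8. Measure fluorescence and LDH at 24 hours with identical settings, because separately normalized readings hide potency differences. Report toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated).
9. Use the aged batch if the signal is adequate and toxicity is lower, preferably well below 20%. A collapse in both suggests that material was lost.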